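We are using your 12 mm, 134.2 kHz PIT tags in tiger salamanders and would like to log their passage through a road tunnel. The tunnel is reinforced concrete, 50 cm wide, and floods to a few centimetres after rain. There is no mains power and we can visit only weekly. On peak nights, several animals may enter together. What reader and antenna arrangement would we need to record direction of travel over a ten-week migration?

You need two antennas spanning the tunnel, connected to a multiplexing or synchronised 134.2 kHz logger that records tag, antenna and time. The order of detections gives direction. Check whether your tags are FDX-B or HDX before ordering, since some readers handle only one.

I would put one waterproof antenna near each end, at least a metre or two apart. Reinforcing steel detunes coils and cuts the already short range of 12 mm tags, so start with pass-through loops about 50 cm wide and 15 to 20 cm high, on plastic frames 30 to 50 cm outside the mouths. Fence them so animals cannot bypass them, bury the bottom edge flush, and tune in place. An autotuning reader helps with changing water levels.

Two tags in one field can block each other, so aim for around ten scans per second per antenna and avoid creating shelter where animals will linger. Expect some misses on peak nights. If nearly every crossing matters, use a pair at each end, which provides redundancy and better identifies animals turning back.

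Size the power supply from measured consumption. A 3 W system uses about 500 Wh weekly, so a 12 V, 100 Ah lithium iron phosphate battery swapped each visit gives ample margin. At 10 W you would need about 200 Ah, or solar support. Lithium batteries must not be charged below freezing. Keep everything in a locked weatherproof box above flood level, and check any solar controller for interference.

Before migration, pull test tags through singly and in bunches, at different angles, both dry and flooded. If there are dead spots, divide the opening into two narrower lanes, each with its own antenna. Download and retest weekly, and fit timed marker tags if supported, so you can tell a quiet night from a dead reader.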